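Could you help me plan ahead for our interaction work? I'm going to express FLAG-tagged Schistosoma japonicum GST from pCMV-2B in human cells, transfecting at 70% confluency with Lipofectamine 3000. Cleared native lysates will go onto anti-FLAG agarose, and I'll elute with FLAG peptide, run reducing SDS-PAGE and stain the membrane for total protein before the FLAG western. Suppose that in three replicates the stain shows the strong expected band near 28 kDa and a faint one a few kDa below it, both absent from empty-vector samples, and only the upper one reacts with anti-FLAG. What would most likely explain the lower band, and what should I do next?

GST is a stable dimer, so a subunit lacking FLAG can be captured and eluted with a tagged partner. Your lower band is most likely SjGST itself, missing the N-terminal tag through initiation at its own retained ATG or cleavage in the linker.

Human GSTs are about that size too, but they dimerize within their own classes and are unlikely to pair with the divergent schistosome protein. Your resin also has no glutathione to capture them directly.

Reprobe with an antibody against SjGST, which should detect both bands. If it does, leave the lower one off your interactor list, and delete any retained GST start codon if you want a cleaner bait.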